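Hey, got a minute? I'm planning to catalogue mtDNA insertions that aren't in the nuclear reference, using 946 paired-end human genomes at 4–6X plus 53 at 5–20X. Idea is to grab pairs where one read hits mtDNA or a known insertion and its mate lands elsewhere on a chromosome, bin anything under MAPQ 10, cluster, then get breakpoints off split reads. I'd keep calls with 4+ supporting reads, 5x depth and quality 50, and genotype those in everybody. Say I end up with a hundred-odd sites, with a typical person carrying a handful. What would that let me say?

I'd start with what the caller actually sees, which is DNA fragments joining mitochondrial-like sequence to one chromosomal location. If there were no new insertions, what could produce those? Mitochondrial DNA is abundant, so some library chimeras are inevitable, but their nuclear ends should scatter across the genome. They would rarely put four independent fragments in one small window, much less agree on a split-read junction. With duplicates removed, I can't see them supplying much of your catalogue.

Mismapping worries me a little more because it recurs. Reads from an insertion already in the reference can align to mtDNA while their mates sit in its flanks, and MAPQ 10 is a fairly lenient filter. But those calls should gather beside known insertions or duplicated sequence and turn up in nearly everyone. To overturn your result, they would have to mimic dozens of separate sites with consistent junctions and distinct sets of carriers. That seems unlikely, although I'd inspect calls near reference insertions and any that look heterozygous in everybody.

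Then I ask what could hide a real signal. At 4–6X, a heterozygous insertion gets only about 2–3X coverage, so some carriers will fall short of four supporting reads even with two junctions to sample. Common sites get many chances of discovery, and genotyping everyone recovers additional carriers, but rare sites will be missed. That mainly makes the counts too low. Your deeper genomes can give a rough measure of the shortfall.

So I think you could say that humans carry at least roughly a hundred mitochondrial insertions absent from the reference, that these vary between people, and that a typical person has a handful detectable at this depth. That supports continuing transfer during recent human evolution. I'd estimate frequencies from genotype likelihoods, confirm a subset by junction PCR, and present both the catalogue and the per-person count as lower bounds.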